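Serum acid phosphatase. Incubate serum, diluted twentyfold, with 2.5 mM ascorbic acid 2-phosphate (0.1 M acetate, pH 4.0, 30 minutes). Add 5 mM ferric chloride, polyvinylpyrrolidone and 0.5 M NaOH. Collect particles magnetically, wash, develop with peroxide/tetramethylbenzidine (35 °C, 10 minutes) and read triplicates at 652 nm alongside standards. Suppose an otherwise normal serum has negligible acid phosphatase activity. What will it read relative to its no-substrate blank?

The signal depends on ascorbate being freed from its phosphate ester. Ascorbate reduces some Fe(III) to Fe(II), alkali precipitates the mixture as magnetite, and the collected particles catalyse tetramethylbenzidine oxidation. The intact ester is a poor reductant, so without hydrolysis there is almost nothing magnetic to collect. Serum alkaline phosphatase can cleave the same ester, but it works best around pH 9 to 10 and is practically inactive at pH 4.0, which 0.1 M acetate easily holds against twentyfold-diluted serum. The serum's own ascorbate falls to a few micromolar and is equally present in the blank. This serum will therefore read essentially the same as its no-substrate blank, with little or no blue colour.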